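Why might a mouse with an overactive immune sensor show normal gut levels of IL-18, the signal that sensor activates? Probably because intestinal microbes already induce the signal in normal and mutant animals alike. Raise both without microbes, and the background falls away, allowing the mutation's effect to show.

A cell-free translation mixture can likewise respond weakly to making its own nucleotide-converting enzyme, because other components carry that activity as an impurity. Omitting or cleaning them restores dependence, at some cost in protein yield. In each case, the remedy removes a second source of the thing being studied.

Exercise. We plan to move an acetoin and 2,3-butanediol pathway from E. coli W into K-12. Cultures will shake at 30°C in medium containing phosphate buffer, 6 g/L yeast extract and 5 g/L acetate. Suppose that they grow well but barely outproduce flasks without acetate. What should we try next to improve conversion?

Solution. The baseline medium contains material that could do the substrate's job, and a job already being done leaves little room for improvement. Extract matches the microbes and the impurity, while acetate is the masked input. In W derivatives, extract can support nearly the whole titer. Suspect this in K-12 before rejecting the host.

Subtraction cannot increase conversion, so change the medium. Removal has a cost here too, since growth may stall. Try buffered mineral medium with trace metals, vitamins and one initial 0.88 g/L dose of aspartate. Include a derivative lacking ldhA and adhE, which is preferable in W even aerobically. These choices need retesting in K-12: titrate aspartate, including zero, with and without acetate. If the approach transfers, a clear gap in summed products should appear. Keep the smallest dose that preserves it.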